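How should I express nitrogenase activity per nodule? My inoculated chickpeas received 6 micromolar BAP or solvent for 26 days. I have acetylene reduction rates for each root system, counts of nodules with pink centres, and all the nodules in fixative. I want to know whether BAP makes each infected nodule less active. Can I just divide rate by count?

Your counts arise from rhizobial nodules plus any BAP-induced pseudonodules, which in mature chickpea can have pink centres and peripheral vasculature without rhizobia. Including those understates activity per infected nodule.

Section a random sample from each plant, pink structures included, and stain with 0.05% toluidine blue at pH 4.4. Call structures infected only if large central cells have dark purple contents. Divide each rate by (total structures × that plant's infected fraction). Evidence for this pinkness is thin, so check uninoculated BAP plants against your inoculated solvent plants.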